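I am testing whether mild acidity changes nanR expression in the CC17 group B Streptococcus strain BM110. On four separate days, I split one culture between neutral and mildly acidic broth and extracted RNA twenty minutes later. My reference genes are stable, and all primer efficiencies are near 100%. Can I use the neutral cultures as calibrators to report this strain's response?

Yes, you can. BM110 misleads when it stands in for other CC17 isolates, because about 90% carry SagCOH1II, a restriction-modification system that hinders transformation and increases nanR transcription by methylation. BM110 is easy to manipulate and low in nanR because it lacks that system. Here, both halves of every pair come from one culture, so carriage cannot differ.

Subtract the mean reference-gene Cq from the nanR Cq to get ΔCq. Calculate acidic minus neutral ΔCq for each day, average those four ΔΔCq values, and report 2^(−ΔΔCq) with a confidence interval.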